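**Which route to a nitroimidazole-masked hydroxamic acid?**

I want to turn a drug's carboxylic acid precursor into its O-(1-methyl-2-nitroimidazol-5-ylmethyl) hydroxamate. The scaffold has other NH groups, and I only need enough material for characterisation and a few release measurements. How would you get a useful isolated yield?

**Best answer:** Make the hydroxamic acid before attaching the mask, with those other nitrogens protected. The customary alkoxyamine coupling may let you down, as this particular alkoxyamine is unstable at the bench.

Give the hydroxamic acid 1.5 equivalents of sodium hydride in dry DMF at −5 °C for 10–20 minutes. Add 1.1 equivalents of the chloromethyl nitroimidazole and leave it for 18 hours at room temperature. The chloride is a hazardous alkylator, and hydride in DMF risks runaway, so work small without heating. Di-Boc panobinostat gives roughly 70–85%. For any other scaffold, begin with a pilot.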